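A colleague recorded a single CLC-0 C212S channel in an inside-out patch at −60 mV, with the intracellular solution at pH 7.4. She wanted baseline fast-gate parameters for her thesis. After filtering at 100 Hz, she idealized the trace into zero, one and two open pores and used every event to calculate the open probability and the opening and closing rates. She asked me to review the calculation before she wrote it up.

The usual approach assigns all zero-current time to the fast gates, which goes wrong if the slow gate also closes. That happens in Y512A, which inactivates frequently at this voltage and pH. Some of its slow closures last under 200 ms and pass for fast ones, lowering the apparent open probability and opening rate. Such records need zero-current events longer than about five fast closed-time constants, roughly 50 ms, removed first.

Her channel, however, is C212S. At −60 mV and pH 7.4 it shows essentially no closures beyond 100 ms, and its slow gate can be treated as open. Using the whole record was right, so I followed her steps as they stood.

1. Idealize the 100 Hz trace into three levels, and total the time at each to obtain T₀, T₁ and T₂.
2. Count the transitions Nᵢⱼ from each level i to its neighbor j.
3. Calculate the open probability as Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂).
4. Calculate the per-pore opening rate as α = (N₀₁ + N₁₂)/(2T₀ + T₁) and the closing rate as β = (N₂₁ + N₁₀)/(2T₂ + T₁). The factors of two appear because either pore can make the move.
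5. Correct for missed events if dwells approach the filter's dead time.
6. Make the routine checks for independent pores. The three occupancies should match (1−Po)², 2Po(1−Po) and Po², the zero-current time constant should be near 1/(2α), and N₁₂/T₁ should agree with α.

Slow closures as brief as fast ones cannot be ruled out even in C212S, but the routine checks are the way to look for them. The question would deserve another look if she moved to pH 5, where this mutant inactivates more. For the present recording, I told her to go ahead with her analysis unchanged.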